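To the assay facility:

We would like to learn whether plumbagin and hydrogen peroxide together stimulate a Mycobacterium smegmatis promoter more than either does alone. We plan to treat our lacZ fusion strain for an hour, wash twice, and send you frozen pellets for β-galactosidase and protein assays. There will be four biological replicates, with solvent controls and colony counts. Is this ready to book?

Reply: One thing to settle is that your readout is manufactured inside the cells you are stressing. A treatment that impedes the readout will look as though it restrains the process. Soil scientists face this when added sugar lowers carbon dioxide release from organic matter, although rising nitrogen release suggests that breakdown may have quickened.

For you, the vulnerable link is active β-galactosidase, which oxidants can diminish, probably by attacking the protein or its synthesis. The mixture might cost more activity than either agent, making cooperation look like antagonism. Washing won't restore it, and neither your controls nor a promoterless strain would reveal it.

Please send RNA from the same flasks, so we can compare treatments by transcript level. Also send untreated LacZ extract, which we'll expose for an hour to each agent and the mixture, adding reducing agent only at the assay. Finally, put a constitutive fusion through your protocol. We'll rely on activity only if the extract is unharmed and that fusion's activity matches its mRNA.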